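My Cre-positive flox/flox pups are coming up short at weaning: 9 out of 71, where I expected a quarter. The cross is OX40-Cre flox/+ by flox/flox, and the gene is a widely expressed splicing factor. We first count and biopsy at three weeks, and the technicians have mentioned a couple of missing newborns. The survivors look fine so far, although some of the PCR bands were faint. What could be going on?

My best bet is real loss before weaning, from deletion of an essential gene outside T cells. Nine against an expected eighteen is unlikely to be chance (p about 0.02), but retype first because it is quickest.

- Skin is a leading suspect. OX40-Cre recombines extensively in epidermis, where losing a splicing factor could cause fatal barrier failure. Whether it deletes early enough to kill newborns is uncertain, so check their skin histology, toluidine blue exclusion and deletion in separated epidermis.
- Germline recombination could contribute. A pup inheriting one deleted allele reads as flox/flox in a standard assay and needs only one more hit to become null. Run a deleted-allele PCR on parents and pups. Bands in sorted B cells or Cre-negative pups support this, whereas strong ear bands in Cre-positive mice may just be epidermis. Pass Cre through mothers, since the male germline recombines frequently.
- Miscalls are plausible with faint bands. Repeat on fresh DNA with an internal control. An excess of Cre-negative flox/flox pups suggests Cre dropout, whereas three similar classes and one short suggests death.
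- Treg loss could cause fatal inflammation, although typically from the second or third week onwards. Check survivors for weight, scaly skin, large nodes and deletion in sorted Tregs and keratinocytes, since they may be escapers.

For the next litters, count at birth and daily, and genotype every carcass. A couple of missing newborns is common, so their genotypes matter. If the deficit is already present at birth, type embryos at E18.5 and work backwards.

If losses persist, switch to CD4-CreERT2 and delete in adults.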